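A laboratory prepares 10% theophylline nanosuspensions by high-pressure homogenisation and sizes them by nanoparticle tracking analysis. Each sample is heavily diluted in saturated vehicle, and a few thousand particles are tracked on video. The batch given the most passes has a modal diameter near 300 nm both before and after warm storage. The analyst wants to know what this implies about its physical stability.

Begin with what happens in the vial. A particle of radius r has solubility S = S₀ exp(2γV/rRT), with bulk solubility S₀, interfacial energy γ, molar volume V, gas constant R and absolute temperature T. As r falls, S rises, so the most heavily homogenised batch can feed large crystals most strongly. Warming accelerates this.

Next, consider what gets counted. A needle measuring 10 × 1 × 1 µm holds as much drug as roughly 700 spheres of 300 nm diameter. If 1% of the solid becomes such needles, there is about one per 70,000 particles. A few thousand tracks will usually include none, even before allowing for settling. An unchanged mode is therefore compatible with recrystallisation.

It follows that the concentrate must be searched directly. Inspect redispersed, undiluted, wet samples by optical microscopy at 200× and 500×. Exclude fresh batches with needles over 2 µm, store the others sealed for ten days at room temperature and 40 °C, and inspect again. Rank only those still free of needles, and confirm with new preparations. Passing does not establish shelf life.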